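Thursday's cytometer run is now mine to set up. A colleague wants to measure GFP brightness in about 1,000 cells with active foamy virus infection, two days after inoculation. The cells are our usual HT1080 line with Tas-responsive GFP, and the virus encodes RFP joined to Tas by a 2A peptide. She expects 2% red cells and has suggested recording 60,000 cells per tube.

Red cells greatly outnumber double positives when RFP has a constitutive promoter, because silent or defective genomes then get labelled too. Here RFP is translated together with Tas, so a red cell is already making the activator, and the vast majority should be green. She is asking only about active infections, which is what this marker shows.

The ordinary calculation holds: 60,000 × 0.02 gives 1,200 red cells, leaving some margin for those not yet green. I will keep her stopping count and measure GFP brightness as planned.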